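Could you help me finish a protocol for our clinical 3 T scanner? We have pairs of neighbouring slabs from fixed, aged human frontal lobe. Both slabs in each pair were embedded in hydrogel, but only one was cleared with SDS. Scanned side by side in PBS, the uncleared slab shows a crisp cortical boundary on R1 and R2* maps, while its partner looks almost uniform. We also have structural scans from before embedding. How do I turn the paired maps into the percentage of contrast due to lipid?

You need another session first. Clearing can swell a slab to about triple its volume, and PBS does not fully reverse this. Whatever still generates contrast has been diluted, so your present comparison probably credits lipid with too much.

Soak each cleared slab in 47.5% 2,2′-thiodiethanol (TDE) until its size and rates stop changing. Use the original structural scans to confirm that grey and white matter are back near their starting volumes. Then rescan before any staining, with the partner still in PBS and a vial of each liquid alongside. Some of the boundary may reappear.

For each rate, take C as white minus grey and calculate the loss as 1 − C(cleared)/C(partner). Give both the PBS and TDE answers.

Neither is a pure lipid percentage. TDE changes relaxation and adds proton signal, so examine its vial and the echo decays. Also test adjacent tissue for leftover lipid and for iron loss, which especially affects R2*. Evidence for the recovery is thin, so measure its size for each rate at your field strength.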